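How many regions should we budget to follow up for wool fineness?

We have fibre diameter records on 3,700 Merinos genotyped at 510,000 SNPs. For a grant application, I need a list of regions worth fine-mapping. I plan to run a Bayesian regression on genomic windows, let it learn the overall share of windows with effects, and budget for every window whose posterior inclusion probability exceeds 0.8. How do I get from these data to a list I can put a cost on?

**Best answer:** Your list depends on that overall share, P, because it acts as every window's prior chance of inclusion. With SNPs so far in excess of sheep, a common-variance model can send P close to one, probably by fitting noise. Most of the genome could then clear your threshold. Window-specific variances leave P near its initial value, so your budget would reflect a guess.

Get P from a sparser panel first. The causal loci stay where they are when you drop markers.

1. Cut the genome into W windows of around 1 Mb and pick around 50,000 SNPs at even intervals.
2. In an included window with m SNPs, let each enter with probability min(1, k/m), using k = 10.
3. Use one effect variance throughout. Its prior mean is Va/(H × P₀ × W × k), for additive genetic variance Va, mean heterozygosity H and initial share P₀.
4. Run from both 0.04 and 0.4. Update P every iteration from Beta(1 + w, 1 + W − w), where w is the current number of included windows.
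5. Be suspicious if P tracks its start or nears one. Agreement alone cannot exclude inflation, so also simulate traits with known P on your flock's genotypes. If you cannot recover it, thin further or present lists for several assumed values.
6. Fix P at the pilot's posterior mean and fit all 510,000 SNPs in the same windows, with k = 2 and the variance prior recalculated. Window-specific variances are now acceptable. Take your list from this run.
7. Refit at both of the pilot's credible limits and use the resulting list lengths as a budget range. If you narrow the windows, rescale P so that P × W stays roughly constant.

The two stages have only been tested separately, in simulation. Recovery is untested for real traits, rare variants and major genes, so describe the count as provisional.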